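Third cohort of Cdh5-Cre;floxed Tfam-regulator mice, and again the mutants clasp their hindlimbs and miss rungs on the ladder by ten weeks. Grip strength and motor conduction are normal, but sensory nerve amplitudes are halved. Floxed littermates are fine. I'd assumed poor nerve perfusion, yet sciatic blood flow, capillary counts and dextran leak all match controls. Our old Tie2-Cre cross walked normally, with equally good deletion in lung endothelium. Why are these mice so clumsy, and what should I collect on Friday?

My best bet is sensory ataxia from your Cdh5-Cre deleting in DRG neurons, including proprioceptors. Constitutive Cdh5-Cre (JAX 033055) can recombine in nearly all of them, probably through brief embryonic activity, whereas Tie2-Cre spares them. Other strains and alleles may differ, so check yours. Normal vascular measurements and unaffected Tie2-Cre mutants argue against a purely endothelial cause.

On Friday, take fresh lumbar DRGs from mutants and littermates for deletion PCR and COX/SDH staining. Enrich neurons for the PCR, since endothelium makes whole ganglia positive anyway. Fix other DRGs for NeuN, parvalbumin, ATF3 and in situ detection of the floxed exon. Also fix spinal cord, cerebellum, dorsal and ventral roots, and soleus for spindle endings. Keep lung and ear DNA to check for widespread deletion.

Neuronal exon loss would confirm it, and I'd then use Tie2-Cre or validated Cdh5-CreERT2 induced in adults. If neurons retain the exon, test Cre-only mice for a transgene effect, which floxed littermates can't reveal.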